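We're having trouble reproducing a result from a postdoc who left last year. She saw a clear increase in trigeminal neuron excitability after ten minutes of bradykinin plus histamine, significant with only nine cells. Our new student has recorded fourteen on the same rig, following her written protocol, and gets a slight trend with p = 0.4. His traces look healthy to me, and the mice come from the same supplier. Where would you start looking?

I'd start with her raw files and notebook, looking at which cells she recorded and which she kept. My best guess is an unwritten difference in cell selection, combined with an original estimate that was on the high side, as significant results from nine cells often are.

First, plot both datasets cell by cell, analysed identically and blind, and compare effect sizes with confidence intervals. If his interval includes her effect, you may have no real disagreement. Check how many mice she used, too, since nine cells could be one or two good preps.

If the results do differ, these are the likely reasons:

- They may be patching different neurons. Only a subset respond to bradykinin, and fewer to histamine. Compare capacitance, baseline rheobase and spike shape, and ask whether she chose small cells or excluded non-responders.
- The cultures may differ. Time in vitro, NGF, serum and digestion all affect responsiveness, so match what her notebook says she did, including mouse age and sex.
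- His bradykinin may be weak, because it degrades and sticks to plastic. Use a new vial, single-use aliquots in low-binding tubes, and fresh dilutions of both drugs.
- Timing may differ. A long whole-cell baseline washes out signalling, and bradykinin responses desensitise. Compare file timestamps and bath temperature, and ask whether she pretreated before patching.

The quickest bench test is an afternoon of calcium imaging on his cultures, comparing old and fresh drugs on separate coverslips and finishing with capsaicin and high potassium. If only fresh drugs work, it's the stock. If neither does, look at the culture. Good responses to both point towards cell selection or recording conditions.

Then call her and run one blinded, vehicle-controlled replication across at least four or five mice, with inclusion rules fixed beforehand and numbers sized for about half her effect. If that comes back flat with working drugs, I'd stop building on the original result.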